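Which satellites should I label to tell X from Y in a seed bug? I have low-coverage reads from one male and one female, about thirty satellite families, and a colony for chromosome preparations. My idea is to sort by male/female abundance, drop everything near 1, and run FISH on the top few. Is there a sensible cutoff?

No cutoff is safe for discarding families. The ratio adds up copies across the genome, so a repeat occupying different places on X and Y can score 1. Shared autosomal copies also dilute real differences, while an autosomal polymorphism can take first place. Support for these failures is narrow, mostly one family apiece in a ZW frog, but no ratio can detect a purely positional difference.

Label your top-ratio family plus two or three reasonably abundant families near 1. Put the very biggest families among the candidates. They sometimes just paint every centromere, but they do separate X from Y in some bugs. Hybridize to several males and females, including the sequenced individuals if you have their slides, and accept probes whose position or brightness consistently differs between X and Y.

When you return to biased families, take the most abundant in each direction first. Save rare ones with at least twofold male bias or no female reads, since their female-biased counterparts give W-exclusive probes in a fish.

If only the biased probe succeeds, continue with those. If an unbiased one succeeds or your leader is autosomal, give abundant families a substantial share of the slots, whatever their ratios.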